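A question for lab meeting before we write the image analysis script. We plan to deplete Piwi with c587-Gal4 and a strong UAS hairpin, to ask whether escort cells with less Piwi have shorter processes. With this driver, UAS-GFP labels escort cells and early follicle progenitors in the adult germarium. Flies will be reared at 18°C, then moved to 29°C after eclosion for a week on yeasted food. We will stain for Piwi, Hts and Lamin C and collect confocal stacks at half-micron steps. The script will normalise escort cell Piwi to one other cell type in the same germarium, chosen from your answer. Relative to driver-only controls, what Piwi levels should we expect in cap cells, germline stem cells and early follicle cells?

The GFP pattern tells us where the driver is active in the adult. The Piwi stain reports something different, namely how much protein each cell has left after its whole history of making and losing it. We need to consider that history for each candidate.

Early follicle cells are straightforward. Their progenitors express the driver, so they should have reduced Piwi, perhaps recovering as they divide and move away. Dividing by their signal would hide much of your knockdown.

Cap cells look attractive because they lack GFP and Lamin C makes them easy to find. But c587 is also broadly active in the somatic cells of the developing ovary, including those that give rise to cap cells. Rearing at 18°C weakens Gal4 without switching it off, and you mention no Gal80ts. A strong hairpin could therefore deplete Piwi before eclosion. Would a week allow recovery? It might, but cap cells do not divide to dilute the silencing complexes, and at 29°C even driver activity too faint to see could sustain the knockdown. I would not trust them.

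Germline stem cells belong to a separate lineage that does not express this driver, and hairpin silencing in flies stays essentially within the expressing cell. Their Piwi should be preserved. Damage to the niche could reduce their number, and undifferentiated germ cells may accumulate and resemble them, but you can select cells that touch the cap and have an anterior Hts-positive spectrosome. Dimming with depth should be modest between nearby nuclei, and half-micron steps should help separate their signals.

Relative to driver-only controls, expect Piwi to be reduced in cap cells, roughly normal in germline stem cells and reduced in early follicle cells. Normalise to germline stem cell nuclei, first checking that their raw intensity is similar between genotypes stained and imaged together. I am confident about the follicle cells, fairly confident about the germline, and moderately confident about cap cell depletion.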